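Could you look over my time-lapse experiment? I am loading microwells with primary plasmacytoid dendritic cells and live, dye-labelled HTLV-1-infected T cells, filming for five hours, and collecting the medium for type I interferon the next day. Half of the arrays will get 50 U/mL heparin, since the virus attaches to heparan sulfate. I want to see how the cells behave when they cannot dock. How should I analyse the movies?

Score the heparin arrays as a test condition in which docking will probably increase. Your virus sits in a surface matrix that may shield it from competition, while heparin's long chains may tether that matrix to the dendritic cell.

For each donor, divide wells with a lasting contact by wells containing one cell of each type, and compare heparin with vehicle. Compare interferon separately, expecting a rise there too. The evidence is thin, so titrate heparin and check that it leaves the response to a soluble TLR7 agonist unchanged. For an inhibition control, use the envelope's receptor-binding domain.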